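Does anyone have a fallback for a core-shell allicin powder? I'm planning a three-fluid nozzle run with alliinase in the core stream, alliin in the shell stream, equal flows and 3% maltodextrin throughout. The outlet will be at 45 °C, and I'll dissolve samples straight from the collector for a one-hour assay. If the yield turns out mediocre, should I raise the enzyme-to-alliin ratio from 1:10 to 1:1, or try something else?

Best answer: Damp storage is the usual suspect with these powders, but your samples won't be stored at all.

Think instead about the second or so that your reactants spend airborne and wet. Calling one stream a shell doesn't hold its contents in place. Small solutes can travel inward while the surface sets, and a protein in the core is the last thing to be immobilised.

Your alliin will probably reach live alliinase during that interval, and you can expect this configuration to cost over 20% of the allicin. Ten times the enzyme won't replace substrate that has already reacted.

Swap the lines, ideally before your first run, so that alliin is inside and alliinase outside. The enzyme needs little protection under your conditions. Stay near 1:10, and increase it only if adding fresh enzyme to a dissolved sample of the new powder raises the yield.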